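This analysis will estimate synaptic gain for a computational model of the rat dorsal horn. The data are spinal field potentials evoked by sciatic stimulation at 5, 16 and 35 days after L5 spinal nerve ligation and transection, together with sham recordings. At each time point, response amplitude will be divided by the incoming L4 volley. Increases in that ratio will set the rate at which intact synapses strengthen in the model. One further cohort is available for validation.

The 16- and 35-day recordings fall after L5 can regain conduction from the sciatic nerve. Its axons can bypass the suture and conduct by two weeks, ahead of reaching the paw at three to four. Dividing a mixed response by the L4 volley alone would inflate the gain.

We will therefore fit late gain only from validation animals with confirmed L5 interruption. We will inspect the ligature ventrally under a dissecting microscope for translucent or white regrowth, regardless of knot condition. After baseline recording, we will free the stump, sever it and all regrowth at the original injury, and record again.

Last, because the procedure is destructive, we will sample most of the L5 dorsal root as centrally cut filaments 30–50 µm thick. Any sciatic-evoked response will mark the interruption as incomplete.

Ratios from before and after cutting will both be reported. Their difference will not be treated as pure L5 transmission, since losing spontaneous L5 discharge could alter spinal excitability. Existing late recordings will be classified as potentially mixed input.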